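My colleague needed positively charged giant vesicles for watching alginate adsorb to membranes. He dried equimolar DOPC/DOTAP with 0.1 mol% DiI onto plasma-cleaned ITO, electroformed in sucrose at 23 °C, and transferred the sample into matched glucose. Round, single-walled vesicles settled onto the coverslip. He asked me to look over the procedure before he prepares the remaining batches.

He followed the usual practice of swelling above the chain-melting temperature, whose weakness is that fluid lipids are not always lamellar. That matters for DOPE/DOTAP carrying around 5 mol% aromatic dye, where bilayers can interconnect at room temperature and swelling should be done near 3 °C. His film, however, uses DOPC, which strongly favors bilayers, and contains only a trace of label. The ordinary rule therefore applies, as his settled vesicles confirm. He should make the remaining batches at 23 °C with the same field and begin the alginate measurements.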